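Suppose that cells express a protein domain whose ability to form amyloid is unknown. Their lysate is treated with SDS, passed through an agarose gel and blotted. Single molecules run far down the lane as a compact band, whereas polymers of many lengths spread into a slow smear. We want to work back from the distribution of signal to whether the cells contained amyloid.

Score an unheated and a boiled aliquot together, accepting a smear in either. This rule follows because a smear requires polymers that both survive treatment and enter the gel. Heat-sensitive amyloid meets both conditions only unheated. Tougher amyloid can meet them in both aliquots. Amyloid that initially cannot migrate may meet them only after boiling, perhaps through fragmentation, although that explanation is unproven. Thus neither lane alone catches every kind, and requiring collapse to monomer catches only the first. Verify heating with a heat-sensitive control, and corroborate positives with thioflavin T.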